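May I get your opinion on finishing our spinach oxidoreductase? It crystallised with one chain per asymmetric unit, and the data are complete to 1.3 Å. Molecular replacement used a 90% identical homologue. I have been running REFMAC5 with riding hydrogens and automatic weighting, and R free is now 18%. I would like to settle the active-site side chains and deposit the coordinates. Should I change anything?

The usual approach includes riding hydrogens, and its flaw appears in REFMAC5 at resolutions worse than 3 Å, where they tend to add about half a point to R free. There you would omit them and run homologue restraints followed by jelly-body restraints.

Your data reach 1.3 Å, so that concern does not apply. The reflections define the atomic positions well, and hydrogens normally help both contacts and fit. Keep them, keep automatic weighting, and skip the homologue restraints. Finish the side chains and waters against the difference maps, validate with MolProbity, and deposit.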